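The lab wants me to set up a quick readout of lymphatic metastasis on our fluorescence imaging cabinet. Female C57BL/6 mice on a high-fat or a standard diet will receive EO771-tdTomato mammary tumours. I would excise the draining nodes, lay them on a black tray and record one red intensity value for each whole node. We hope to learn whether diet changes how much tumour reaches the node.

Above all, I must find the follicular dendritic cell (FDC) networks on sections and keep their signal out of the score. With this tumour and mouse strain, tdTomato accumulates on those networks in the B-cell follicles. They are a main source of red alongside metastatic cells, and they look much the same whether spread is extensive or slight. The cabinet would merge both sources, plus the reporter in subcapsular sinus macrophages, into one number. That would overstate metastasis and could bury a diet effect. Switching to flow with a CD45-negative gate is no safe escape, because FDCs are stromal cells without CD45.

Here is my working order.

1. I will collect each node when its primary reaches a preset size. The diets may alter growth, so I will log the days since implantation, which may differ between groups.
2. I will fix the node and cut frozen sections from at least three levels, remembering that a small deposit can sit between them.
3. I will stain with CD21/35 to mark FDCs, IgD to show the follicle outlines and DAPI to reveal nuclei.
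4. I will reject red that forms a mesh on the FDCs or lies within macrophages. Where I cannot tell a macrophage from a tumour cell, I will add a macrophage marker.
5. I will count cells that are intact, have a nucleus, are filled with tdTomato and lack CD21/35. I will search the subcapsular sinus first and then look for deeper extension.

I have no head-to-head evidence that this beats whole-node intensity, but it separates sources that the cabinet cannot. I can still image the nodes before fixing them and check those values against the sections. The diet comparison itself will rest on the cell counts.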